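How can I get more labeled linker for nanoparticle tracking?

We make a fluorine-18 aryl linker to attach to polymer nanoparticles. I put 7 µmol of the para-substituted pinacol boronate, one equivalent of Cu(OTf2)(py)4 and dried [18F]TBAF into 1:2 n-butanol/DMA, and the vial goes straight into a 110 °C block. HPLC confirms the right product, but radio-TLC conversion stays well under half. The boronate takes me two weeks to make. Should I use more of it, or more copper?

**Best answer:** Keep both amounts for now, and hold the boronate back until the copper and fluoride have stirred for 5 minutes at room temperature. With so little precursor, that can give about twice the conversion. The suggested reason, still unproven, is that a copper–fluoride complex forms and makes transmetalation easier. Going straight into the block skips this stage.

In practice, redissolve your fluoride, dried with minimal base, in 200 µL n-butanol. Add the copper in 100 µL DMA and do the five-minute stir. Follow with the boronate in 300 µL DMA, stir for 10–15 minutes at 110 °C, then cool and quench with 1 mL water.

More boronate would probably help, but you could be spending it just to compensate for mixing order. Extra copper tends to bring a small gain and more metal to remove before conjugation.

This has not been shown to work broadly, so repeat both orders a few times on your linker. If the pre-stir wins, keep it in every run when you optimize loading.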